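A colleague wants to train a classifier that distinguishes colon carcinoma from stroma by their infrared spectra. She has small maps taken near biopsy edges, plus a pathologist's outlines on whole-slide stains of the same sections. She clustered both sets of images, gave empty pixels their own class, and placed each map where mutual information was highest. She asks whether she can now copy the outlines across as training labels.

These labels come from whatever lies beneath each placed map, so misplacement corrupts them. Mutual information (MI) counts tissue over glass as agreement, even with your empty class, and can pull maps toward background. Before training, redo the placements by maximizing restricted mutual information, MI + m·log₂(0.75) + b·log₂(1 + 0.25m/b), with MI in bits. The fraction of pixels empty in both images is b, and the fraction empty in just one is m. Omit the last term when b = 0. This softly penalizes tissue–background pairs without constraining tissue pairings. Inspect the overlays, then transfer the outlines.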